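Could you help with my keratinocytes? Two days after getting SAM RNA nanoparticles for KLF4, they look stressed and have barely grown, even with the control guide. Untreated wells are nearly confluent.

The likeliest cause is particle dose or RNA sensing, since the control guide does it too. Compare empty particles, GFP particles and control-guide SAM at matched lipid doses.

1. If empty particles hurt, suspect the lipid. Cut the dose threefold and tenfold, change the medium after four to six hours, and make sure the ethanol was dialyzed out.
2. If RNA particles raise IFIT1 at 6 to 24 hours, use dsRNA-depleted N1-methylpseudouridine mRNA and synthetic guides.
3. If only SAM hurts, without IFIT1 induction, suspect activator toxicity and reduce MS2-p65-HSF1 first.

Use early-passage cells at 50 to 70% confluence, and try MessengerMAX if the particles remain toxic. KLF4 itself promotes differentiation, so judge recovery by the control-guide wells.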